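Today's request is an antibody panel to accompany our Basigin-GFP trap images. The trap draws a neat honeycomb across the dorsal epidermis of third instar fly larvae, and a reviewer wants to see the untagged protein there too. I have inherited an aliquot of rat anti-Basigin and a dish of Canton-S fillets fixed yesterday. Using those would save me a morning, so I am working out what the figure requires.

I should dissect new larvae and apply the antibody while the tissue is alive. Yesterday's fillets would probably give me handsome neurons and synapses over an empty epidermis. That would look like a successful stain contradicting the trap, when it could simply reflect fixing too early.

My bench order will be primary for 15 minutes at room temperature, three 3-minute changes of PBS, and then 18 minutes in 4% paraformaldehyde. I'll try the antibody at 1:100 in saline alone to preserve the membranes. For all later buffers I'll make up 0.3% Tween-20, adjusting if needed, since this antibody reportedly does poorly in Triton X-100. Putting the old fillets in Tween would not salvage them.

They can serve as a fixed-first comparison, next to a no-primary sample at the same laser power and gain. The honeycomb will be my criterion for titration. In the legend, I'll describe this as a qualitative surface stain. Agreement with the trap matters because antibody clustering and GFP tagging could each distort localization.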